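In untargeted reversed-phase LC-MS of plasma, bringing the sample to 1% formic acid before acetonitrile precipitation raises average signal in both polarities. It also improves reproducibility in plasma and serum, mainly in positive mode. Plain acetonitrile yields slightly more features, but leaves you with weaker, more variable measurements.

A possible explanation is that acid releases hydrophobic metabolites from proteins, although it could instead change what stays dissolved or lessen ion suppression. A stronger signal therefore does not prove more complete recovery. The signal gain does not come from better protein removal, altered adduct proportions or the final extract's acidity.

Both dose and order matter. Performance steps up at 1% (v/v), with no further gain up to 5%. Putting the acid in the acetonitrile, dosed to 1% relative to the sample volume, also reduces variability, though slightly less well. Acidifying the finished extract partly tightens replicates but does not raise signal.

For 50 µL of sample, add 5.6 µL of 10% aqueous formic acid and mix. Then precipitate as usual. One conventional way is to add four volumes of cold acetonitrile, vortex, chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant. Keep acid contact time the same for every tube.

In serum, pretreatment can improve cross-validated classification of sample groups, and it largely changes which features distinguish them. Never mix the two extractions within a comparison, because that confounds preparation with biology.

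Plain acetonitrile is still right when you must match existing acetonitrile-only data or only need to remove protein. It is also right for measuring free amino acids by hydrophilic interaction chromatography, where acid gives no signal gain and lowers glycine, phenylalanine, tryptophan and glutamine.

The benefit is not established for other solvents, other matrices, dedicated lipidomics or acid-labile targets. In those cases, first extract five aliquots of one pool with acid and five with the same volume of water, and inject them in random order with matched blanks. Adopt pretreatment if shared features show higher raw intensities and lower coefficients of variation, and your priority analytes are preserved.

For new untargeted reversed-phase profiling of plasma or serum, bring every sample, blank and pooled control to 1% formic acid before adding acetonitrile.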